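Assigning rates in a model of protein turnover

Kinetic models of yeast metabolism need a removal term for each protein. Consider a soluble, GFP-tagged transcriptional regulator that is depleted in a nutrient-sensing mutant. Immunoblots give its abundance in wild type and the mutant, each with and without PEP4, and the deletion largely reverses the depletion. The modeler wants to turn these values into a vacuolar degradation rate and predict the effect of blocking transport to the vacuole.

Find out where the restored regulator resides before fitting any rate. Image all four strains with a vacuolar dye, scoring lumen and cytoplasm separately. True cargo should be trapped in the lumen when Pep4 is absent.

The tempting calculation assigns the whole abundance difference to vacuolar digestion, assuming that the deletion changes nothing else. However, impaired amino acid recycling could alter TORC1 signaling and slow destruction elsewhere. This mechanism is conjectural, but if it operates, the fitted vacuolar rate could be large when the true rate is zero. The transport prediction would then rest on a route the protein never takes.

Two further observations test the assumption. The mutant with intact PEP4 should show vacuolar fluorescence and liberated GFP at roughly 27 kDa, with that band diminishing upon deletion. Gel mobility, compared with and without phosphatase treatment, reveals whether rescue also reduces phosphorylation, which would suggest a changed degradation signal.

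Fit a vacuolar term only if luminal accumulation and Pep4-dependent tag release support it. Otherwise, use a Pep4-dependent loss term with no assigned compartment, and withhold the transport prediction.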